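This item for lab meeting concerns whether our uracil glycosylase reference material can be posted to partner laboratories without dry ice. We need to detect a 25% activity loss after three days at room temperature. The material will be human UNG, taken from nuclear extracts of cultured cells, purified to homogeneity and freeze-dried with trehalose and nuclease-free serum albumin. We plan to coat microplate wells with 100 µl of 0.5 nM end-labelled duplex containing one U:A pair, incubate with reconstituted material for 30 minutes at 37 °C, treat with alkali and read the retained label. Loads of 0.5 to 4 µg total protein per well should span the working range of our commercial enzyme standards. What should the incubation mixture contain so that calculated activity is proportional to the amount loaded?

What could make more material give less apparent activity? In a nuclear extract, I would worry about DNA-binding proteins covering the substrate and nucleases removing label. But this enzyme is homogeneous and its albumin is nuclease-free, so I see no reason for competitor DNA, which could itself sequester UNG.

Does anything else need supplying? UNG needs no metal, and alkali cleaves the abasic site, so I need neither magnesium nor an AP endonuclease. Diluted trehalose should be harmless, while albumin in the buffer will limit adsorption losses.

Could the substrate run out? Each well receives 100 µl × 0.5 nM = 50 fmol at most. Micrograms of pure UNG would exhaust that almost immediately, but these loads include albumin and are expected to match the standards' working range. I therefore cannot infer overload from total protein alone.

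Will the raw signal be proportional? I expect retained label to fall roughly exponentially with enzyme at such low substrate concentrations. I would therefore calculate activity from standards run in the same buffer, avoiding the plateau, where a 25% loss could disappear.

What would I use, then? I would choose an ordinary UNG mixture of 20 mM Tris-HCl at pH 8.0, 50 mM NaCl, 1 mM EDTA, 1 mM DTT and 0.1 mg/ml nuclease-free albumin, at 100 µl per well, with no carrier DNA. I am fairly confident that calculated activity will be proportional to load within the standards' range. My one precaution would be to run replicate wells of unstressed material at full and three-quarter load, confirming that the assay resolves the loss that matters for posting.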